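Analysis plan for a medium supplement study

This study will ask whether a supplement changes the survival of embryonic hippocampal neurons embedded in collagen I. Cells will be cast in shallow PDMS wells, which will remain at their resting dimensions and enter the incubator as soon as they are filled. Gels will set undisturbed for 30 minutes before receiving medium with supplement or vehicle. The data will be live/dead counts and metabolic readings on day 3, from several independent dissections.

The gels will be allowed to set fully in the usual way. Timing is a concern when collagen is aligned in a mould stretched by 50% and kept at room temperature for 30 minutes before release. Most of these neurons then appear viable at two hours, but few survive to day 3. It is unresolved whether the release or the bench wait is to blame. Our wells are never stretched and are incubated immediately, so neither applies.

The work will proceed as follows.

1. Wells will be coated for two hours with 2 mg/ml dopamine hydrochloride in 10 mM Tris, pH 8.5, then rinsed and dried.
2. Within each dissection, wells will be assigned at random to supplement or vehicle, with separate wells for each assay.
3. All wells will receive the same ice-cold, neutralized 2.5 mg/ml collagen suspension, at one density within 2–4 million cells/ml.
4. Gels will go directly to 37 °C for 30 minutes, after which the assigned medium will be added.
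5. On day 3, stained gels will be imaged through their depth and counted by someone unaware of the treatment. The live fraction will be the live count divided by the sum of live and dead counts. Live cells per imaged volume will also be recorded.
6. Metabolic readings will be corrected by subtracting the signal from cell-free gels in the matching medium.
7. Replicate wells will be averaged within each dissection, and the vehicle mean will be subtracted from the supplement mean. Each dissection will count as one independent observation.

The vehicle gels are a suitable control because they differ only in the supplement and share no prolonged bench wait. We will keep the standard casting schedule and report the mean paired difference for each day 3 measure, with its confidence interval.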